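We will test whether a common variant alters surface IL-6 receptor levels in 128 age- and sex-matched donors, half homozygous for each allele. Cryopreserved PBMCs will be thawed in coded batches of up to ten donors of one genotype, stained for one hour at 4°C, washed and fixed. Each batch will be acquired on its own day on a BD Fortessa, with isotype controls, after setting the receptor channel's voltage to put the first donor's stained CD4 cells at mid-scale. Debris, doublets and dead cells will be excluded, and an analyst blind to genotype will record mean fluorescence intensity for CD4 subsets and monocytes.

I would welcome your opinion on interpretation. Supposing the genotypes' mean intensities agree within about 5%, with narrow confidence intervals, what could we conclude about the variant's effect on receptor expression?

Let's follow a real difference through the procedure. Suppose one genotype has 30% less receptor. On its days, the first donor's CD4 cells are dimmer, so we raise the voltage until they reach mid-scale. Everyone else in that batch shares the genotype and gets the same boost. Photomultiplier gain rises roughly as the seventh power of voltage, so the required 1.4-fold increase takes only about 5% more voltage, say 500 to 525 V. Even a twofold difference disappears with about 50 V.

We are therefore measuring each donor relative to another donor of the same genotype, and both groups are pulled towards the same target. Monocytes share that detector, so any proportional effect they have in common with CD4 cells cancels too. Blinding cannot restore it, and subtracting the isotype signal does not undo a change in gain.

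What about instrument drift between days? On a maintained cytometer we might expect a few percent, small beside the 40% or more that our adjustment could introduce, and the daily reset absorbs it anyway. The reset also passes each first donor's individual variation to the whole batch. With only about seven batches per genotype, intervals that treat all 128 donors as independent would look too narrow.

So we could conclude essentially nothing about overall receptor expression, because similar means are expected even with a large genotype effect. Only relative patterns, such as monocyte-to-CD4 ratios, survive. We should mix genotypes within every batch, hold the gain constant using calibration beads, and include an aliquot of one reference donor each day. If data already exist, we can check whether the recorded voltages differ by genotype and approximately rescale using a bead-based voltage curve, then confirm the result in mixed batches.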